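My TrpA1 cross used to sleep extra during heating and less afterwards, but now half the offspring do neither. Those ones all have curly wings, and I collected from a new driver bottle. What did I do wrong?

You almost certainly collected driver parents carrying CyO, the second chromosome balancer marked with curly wings. A Gal4/CyO parent passes the driver to half its offspring and the balancer to the other half. Your curly flies therefore have TrpA1 but no Gal4 to switch it on, which explains why both the extra sleep and the later decrease are missing.

Your earlier parents were probably homozygous. Many stocks carry a floating balancer, so one bottle can be mostly straight winged and the next mostly curly. The cross itself is fine, and its straight winged offspring should be the flies you want.

For the next run:

- Look through the new driver bottle for curly flies. Check the TrpA1 stock too, since a balancer from that side would give the same result.
- Use straight winged driver parents if there are any. If all are curly, the driver chromosome may be homozygous lethal or sickly, so keep using them and double the number of crosses.
- Load only straight winged offspring, and sort your parental controls the same way.
- Score wings once they have fully expanded and before loading. Curly can be subtle in flies raised cool, as TrpA1 crosses usually are, so discard doubtful ones.

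You can keep the data you have if you know which channels held curly flies. Exclude those by wing phenotype, regardless of how they slept, and check that the rest match your earlier runs. If you didn't record wings and no longer have the flies, repeat the run, because sorting by sleep response would be circular. The curly siblings are a handy informal comparison, but they don't replace parental controls, as balancers can affect behaviour.

If the straight winged flies also respond less than before, check the bottle label and the temperature inside the incubator, then cross the driver to UAS-GFP to confirm its pattern. Go back to the old bottle or a backup copy if it looks wrong.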